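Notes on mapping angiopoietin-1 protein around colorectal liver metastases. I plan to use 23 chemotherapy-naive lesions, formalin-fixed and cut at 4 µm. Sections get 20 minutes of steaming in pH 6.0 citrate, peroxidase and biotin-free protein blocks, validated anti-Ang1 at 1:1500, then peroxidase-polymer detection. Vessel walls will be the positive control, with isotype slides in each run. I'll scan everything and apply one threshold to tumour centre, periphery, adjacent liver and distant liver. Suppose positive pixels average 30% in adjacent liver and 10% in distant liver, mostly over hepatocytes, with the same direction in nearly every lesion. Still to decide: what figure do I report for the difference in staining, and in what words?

Let's follow Ang1 from the cell to the pixel. It is made, secreted, and then either binds matrix and receptors or leaves in the blood. Fixation holds what remains in cells and matrix, while some soluble protein is lost. Our hepatocyte signal therefore represents protein present at fixation, which could reflect synthesis, retention or uptake. That limits claims about production but leaves the staining comparison intact.

Next come retrieval, antibody binding and colour development, where we ask whether anything else in liver could turn brown. Endogenous biotin is abundant and can be unmasked by heating, but our polymer detection does not bind it, and peroxidase is blocked. Bile, lipofuscin and iron can pass a colour threshold, and bile may accumulate beside a metastasis. However, pigment would have to cover an extra fifth of the tissue area in nearly every lesion to explain our result. That is unlikely for scattered granules, and it would be obvious on the isotype slides.

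Finally, the scanner turns colour into a yes or no for each pixel. Compressed liver beside a tumour has less sinusoidal space, which could raise the positive fraction, but tripling it would require hepatocytes to occupy three times as much of the field. They already fill most of normal liver, so packing can contribute only modestly. Thresholding does discard intensity, though, and a modest rise in protein can push many pixels over the cutoff. We can compare stained areas without being able to convert them into concentrations.

We can report: "Ang1-positive area averaged 30% in adjacent liver and 10% in distant liver, a difference of 20 percentage points (threefold), with predominantly hepatocyte staining and the same direction in nearly all 23 lesions." We attach the confidence interval for the paired difference, and keep "threefold" tied to positive area rather than protein amount or secretion.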